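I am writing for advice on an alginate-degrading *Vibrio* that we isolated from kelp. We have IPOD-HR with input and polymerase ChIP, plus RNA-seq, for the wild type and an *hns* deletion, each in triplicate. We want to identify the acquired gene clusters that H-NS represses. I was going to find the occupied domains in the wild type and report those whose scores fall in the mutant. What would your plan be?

Allow for H-NS domains that start below zero and rise in the mutant. Some bound DNA is underrepresented at the interphase, possibly because it partitions elsewhere, although that is unproven. In *V. cholerae*, AT-rich islands overlapping H-NS often behave this way, while enriched domains lean toward higher GC and metabolism.

1. Call wild-type domains on the original scores and again on their negatives, deriving thresholds separately. Retain both classes.
2. Verify each negative domain in the IPOD-versus-input track. A dip that appears only after polymerase subtraction may simply mark heavy transcription.
3. Demand low expression, consistent triplicates, and sufficient uniquely mapped input.
4. Test each class for AT richness and mobile elements against random intervals of matching lengths, and look at any known silenced islands to establish their sign.
5. Measure mutant changes inside the wild-type boundaries. Losing a protein that causes depletion should raise the score, so drop your requirement for a fall.

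Make increased polymerase occupancy and RNA your deciding evidence. Judge domains individually, because a few may be derepressed while the average hardly shifts.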